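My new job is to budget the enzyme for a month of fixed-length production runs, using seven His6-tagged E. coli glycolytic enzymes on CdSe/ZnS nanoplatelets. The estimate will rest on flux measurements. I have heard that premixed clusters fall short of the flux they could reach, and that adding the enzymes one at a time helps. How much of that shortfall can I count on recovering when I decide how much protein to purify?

Flux from these cross-linked clusters depends on assembly order: pathway order beats premixing, while reverse order does worse. That gives me a direction, but no guaranteed fraction recovered, and results differ between labs.

I will add the enzymes to the platelets in pathway order, 10 minutes apart, which costs about an hour. To size the gain, I will compare three independent preparations with three premixes, matching amounts and final incubation. I will budget from my measured flux, counting a saving only where it exceeds the variation between preparations.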